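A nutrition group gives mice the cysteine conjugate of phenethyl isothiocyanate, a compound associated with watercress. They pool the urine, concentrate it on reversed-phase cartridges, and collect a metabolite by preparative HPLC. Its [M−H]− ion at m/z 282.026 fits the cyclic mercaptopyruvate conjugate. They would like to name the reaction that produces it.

A purified metabolite reflects the chemistry of both the animal and the workup. This hydroxy compound can follow from transamination, which removes the cysteine nitrogen. It may also arise spontaneously during purification from a 4-amino analogue that still holds that nitrogen. Because both histories share an endpoint, you must look upstream to distinguish them.

The exchange adds 0.984 Da, so search fresh, unpurified urine for an earlier peak at m/z 281.042, absent from undosed mice. Reanalyze after each purification step to see whether it gives way to 282.026.

Carbon labels survive either route, so next give conjugate made with [¹³C₃,¹⁵N]cysteine. A four-dalton gain in the amino form, against three in the hydroxy form, favors oxidation of the amino group. Both appear at nominal 285 and need distinguishing by retention time. Then test tissue extracts for oxygen and keto acid dependence. Keto acid dependence with no amino form, even in short incubations, favors aminotransferases.

The conversion is known only for sulforaphane in one beetle species, and transamination, the proposed mammalian route, remains possible.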